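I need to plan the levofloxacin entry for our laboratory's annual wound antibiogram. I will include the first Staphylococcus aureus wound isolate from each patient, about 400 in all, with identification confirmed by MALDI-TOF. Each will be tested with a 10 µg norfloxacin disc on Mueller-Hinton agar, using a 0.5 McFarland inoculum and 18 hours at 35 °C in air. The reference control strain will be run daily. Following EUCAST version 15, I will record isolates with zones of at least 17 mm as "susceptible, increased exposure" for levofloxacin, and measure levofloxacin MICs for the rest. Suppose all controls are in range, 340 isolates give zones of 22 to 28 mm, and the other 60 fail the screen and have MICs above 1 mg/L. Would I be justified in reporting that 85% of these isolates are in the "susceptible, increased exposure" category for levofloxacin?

Of the 400 isolates, 340 would be given a levofloxacin category without ever meeting levofloxacin, so the figure depends on how well norfloxacin stands in for it. In Staphylococcus aureus, fluoroquinolone resistance usually begins with a change in topoisomerase IV, followed by one in gyrase, and efflux can contribute. Norfloxacin is sensitive to those early changes, so it tends to flag an isolate before levofloxacin is lost. EUCAST explicitly allows this inference for this species, and my disc, medium, inoculum and incubation follow its method.

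Could small reading errors have moved isolates across the cutoff? The smallest passing zone is 22 mm, a full 5 mm above it, so a millimetre or two of disagreement changes nothing. Weak discs or badly poured agar should have shown in the daily controls, which were all in range. The screen can also flag isolates that remain treatable with levofloxacin, which would make my percentage too low if I simply called them resistant. However, I measured all 60, and their MICs exceed the 1 mg/L resistance breakpoint.

The wording might look too cautious for isolates with such comfortable zones, but it is correct. EUCAST sets the levofloxacin susceptible breakpoint so low that even wild-type staphylococci fall into the increased exposure category, reflecting the dosing they need.

As for the denominator, taking one isolate per patient prevents repeatedly sampled wounds from dominating, and MALDI-TOF keeps other staphylococci out. Wounds that get cultured may differ from those that do not, but my claim concerns only the isolates our laboratory received. For those, 340 out of 400 is 85%. Treated as a sample of similar patients, it would carry a 95% interval of roughly 81 to 88%.

I am confident the entry is justified, and MICs on the other 340 would add work with little prospect of changing it. I will report 85% as "susceptible, increased exposure" and 15% as resistant, giving the number tested and noting the norfloxacin screen.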